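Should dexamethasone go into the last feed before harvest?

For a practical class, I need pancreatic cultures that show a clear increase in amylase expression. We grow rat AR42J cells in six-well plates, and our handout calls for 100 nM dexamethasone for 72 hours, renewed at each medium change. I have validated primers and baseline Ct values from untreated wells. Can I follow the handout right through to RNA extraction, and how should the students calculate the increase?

The detail that matters is that your cells are AR42J. This tumor-derived line already expresses acinar genes, and continuous dexamethasone for two to three days is the standard way to increase its amylase and secretory granules. Keep the steroid in the last feed.

Treatment until harvest becomes a problem when adult mouse acinar cells have been expanded into duct-like organoids and are being redifferentiated over eight days. There, dexamethasone and picropodophyllin serve as initial triggers and must come out on day 4, or they dampen the subsequent enzyme rise. Your class is not taking cells through that transition, so the handout can stand.

1. Seed equal numbers of cells in your usual growth medium, leaving room for growth. Allow a day or two for attachment, as this line settles slowly.
2. Give half the wells 100 nM dexamethasone and the others the same amount of solvent. Use one serum lot for everything.
3. Renew the medium gently on the handout's schedule, including steroid or solvent each time.
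4. At 72 hours, lyse both groups together. Extract RNA, treat it with DNase and reverse-transcribe equal amounts.
5. Amplify amylase and a reference gene that is unaffected by the treatment. Include controls without template and without reverse transcriptase.
6. Have students subtract the reference Ct from the amylase Ct to obtain ΔCt. Provided both primer pairs amplify with close to full efficiency, the fold increase is 2^(ΔCt of vehicle − ΔCt of treated).

Use the vehicle wells harvested that day for the calculation, because your earlier baseline values may reflect a different cell density. Dexamethasone also slows the growth of this line, so somewhat fewer cells in treated wells are to be expected. Run one plate yourself beforehand to learn how large a response your stock gives.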